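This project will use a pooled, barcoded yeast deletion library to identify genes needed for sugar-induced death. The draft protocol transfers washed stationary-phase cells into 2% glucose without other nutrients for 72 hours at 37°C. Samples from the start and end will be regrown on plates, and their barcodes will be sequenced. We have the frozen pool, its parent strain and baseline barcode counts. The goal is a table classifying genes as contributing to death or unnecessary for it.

**Rationale.** We will add a lower glucose concentration and make it the primary screen. Killing can plateau near 10 mM, while 2% (110 mM) can erase about three logs of a mutant's advantage. Deeper sequencing cannot recover an advantage that the treatment has removed. These figures rest on one auxotrophic background, so we will establish our own dose.

**Dose selection.** The parent will receive 0, 2, 4, 6, 8, 10, 20 and 110 mM glucose, using washed 48-hour cultures at OD600 1.3 in 2% sorbitol for 72 hours at 37°C. We will select the lowest concentration on the killing plateau, plating enough cells to distinguish that plateau from the detection limit.

**Screen.** Independent pool cultures will each be split among the selected dose, 110 mM and no glucose, under those same conditions. We will measure total CFU at both time points, recover enough survivors to represent the library, and regrow all samples identically. Low-dose supernatants will be assayed to rule out glucose exhaustion.

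**Estimation.** Each mutant's survival will be S = (final barcode fraction × final total CFU) / (initial barcode fraction × initial total CFU). Protection will be P = log10(S_mutant / S_reference), using neutral barcoded strains as the reference. We will report P at each dose and P_low − P_high, all with confidence intervals. Significance at only one dose will not itself count as evidence of a difference.

**Validation.** Candidates will be retested individually by plating, since neighbours in a pool may affect survival. They will also be stained for reactive oxygen and with propidium iodide after one hour in glucose.

**Classification.** Deletions that protect only at the lower concentration will be labelled dose-dependent and retained as hits. Those negative at both will be listed as having no detected protection, with upper confidence bounds, because modest effects may remain.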